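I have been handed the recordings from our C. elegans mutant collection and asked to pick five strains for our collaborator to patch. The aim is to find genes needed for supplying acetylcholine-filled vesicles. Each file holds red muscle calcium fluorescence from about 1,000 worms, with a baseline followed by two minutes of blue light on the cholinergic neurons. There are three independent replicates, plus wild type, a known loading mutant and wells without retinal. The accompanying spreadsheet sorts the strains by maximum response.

If I take the five smallest maxima, I could miss exactly the strains we want. A severe loading or priming defect can leave the peak intact, probably because the muscle grows more excitable. Picking the largest is no safer, as compensation need not raise the peak. What should give these strains away is an early fall under continued light, presumably when usable vesicles are exhausted. I therefore need the whole traces.

First I will subtract the blue-light offset and make sure the wells without retinal are flat. Wild type should reach about 10% ΔF/F₀ within 20 seconds and then sink over the remaining 100.

Next comes the step that matters most. For every well I will compute N(t) = ΔF(t)/ΔF(peak), with ΔF measured from baseline, and plot each strain's curve minus its matched wild type. I am looking for a difference that turns negative after about 20–25 seconds.

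To rank them, I will average N(t) from 90 to 120 seconds. Using only wild type and the known mutant, I will shift that window to where their gap is largest relative to their scatter, and lock it before scoring candidates. This index is unvalidated, so I will ask for fresh control wells to check it. Then I will measure each strain's gap from wild type and choose the five that fall furthest below it consistently across replicates.

I will keep peak size and time to peak beside the scores, since a feeble or late response can seem well sustained once normalised. Strains that are merely small get a separate note, because my index misses amplitude-only defects such as those expected from receptor mutations.

My handover will call the five candidates for impaired transmission. The expected patterns rest on few alleles, and loading defects can resemble recycling defects, so I will leave the mechanism open until we have the electrophysiology.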